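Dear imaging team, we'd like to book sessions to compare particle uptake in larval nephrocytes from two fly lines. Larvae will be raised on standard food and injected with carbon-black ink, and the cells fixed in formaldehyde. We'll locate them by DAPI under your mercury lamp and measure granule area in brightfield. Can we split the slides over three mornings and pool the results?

You will be measuring a coloured deposit after variable amounts of UV, which causes trouble if the light changes its colour. That happens in silver-fed nephrocytes, where inclusions can be yellowish until about 10 seconds through the DAPI cube browns them permanently, probably by reducing silver compounds. Those samples all need a deliberate, equal exposure before photography, or uptake can be misjudged.

Your larvae receive no silver, however. Carbon is black from the outset and has no pale form for the lamp to develop, so search time won't affect the granule area.

Three mornings will be fine. Bring both lines to each session, find the cells by DAPI as planned, and keep brightfield illumination, camera settings and threshold constant. You can then pool the sessions, treating each larva as one replicate.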